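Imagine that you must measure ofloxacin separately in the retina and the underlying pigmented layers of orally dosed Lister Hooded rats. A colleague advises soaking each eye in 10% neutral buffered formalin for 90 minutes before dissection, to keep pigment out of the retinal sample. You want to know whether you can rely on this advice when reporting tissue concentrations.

Does the soak deliver clean retina?

Yes, the retina comes away nearly pigment-free. That matters because stray melanin carries bound drug, and unfixed dissection seems to leave more behind.

Does it also preserve concentrations?

It does not always. Posterior dexamethasone and levofloxacin halve in albino rats, while levofloxacin barely moves in pigmented ones. Recovery from retina alone is unknown.

What should you do?

Compare fixed and fresh partner eyes from about three dosed rats, measuring whole posterior weight, drug content and drug in the formalin. Then fix your study eyes and report approximate retinal levels with any bias.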